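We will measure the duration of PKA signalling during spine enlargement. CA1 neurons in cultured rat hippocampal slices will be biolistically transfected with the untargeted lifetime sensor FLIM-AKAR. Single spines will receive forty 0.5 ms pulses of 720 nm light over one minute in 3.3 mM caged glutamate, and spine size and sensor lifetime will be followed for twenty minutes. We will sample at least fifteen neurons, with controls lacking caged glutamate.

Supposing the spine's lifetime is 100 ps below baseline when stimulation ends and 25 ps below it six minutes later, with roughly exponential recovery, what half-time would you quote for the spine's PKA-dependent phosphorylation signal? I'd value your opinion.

The lifetime shift falls from 100 ps to 25 ps, which is two halvings in six minutes. For exponential recovery towards baseline, that gives a rate constant of about 0.23 per minute.

Could this slow decay merely reflect phosphorylated sensor lingering in the spine? An untargeted soluble protein of this size exchanges through the spine neck in roughly a second, or several seconds if stimulation restricts the neck. Exchange would have to be on the order of a hundred times slower to set the observed decay, and the sensor has no anchoring domain to make that likely. Even retained sensor would remain subject to phosphatases. The recovery therefore reflects the changing balance of phosphorylation and dephosphorylation in the spine and the adjoining dendrite with which it mixes, which is the signal you want to describe.

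I would quote **a half-time of about 3 minutes** from the end of stimulation, equivalent to a time constant of about 4.3 minutes.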